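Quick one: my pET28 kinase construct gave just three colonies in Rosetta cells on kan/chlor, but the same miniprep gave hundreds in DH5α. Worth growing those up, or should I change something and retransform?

Grow them up, but retransform in parallel. Rosetta cells are much less competent than DH5α, so three colonies can be perfectly good. Test all three in small cultures with both antibiotics and 0.5% glucose, make glycerol stocks before inducing, and compare induced and uninduced samples on a gel.

The other possibility is that leaky kinase expression is toxic and has selected mutants. Transform 50 to 100 ng alongside empty pET28, recover for an hour in SOC, and plate everything on kan/chlor with 1% glucose. If both give few colonies, suspect the cells or plates. If only the kinase does, try Rosetta(DE3)pLysS or coexpress a suitable phosphatase.

Check that your strain is DE3, and sequence the plasmid from whichever clone you keep, since inactive kinase mutants often express beautifully.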